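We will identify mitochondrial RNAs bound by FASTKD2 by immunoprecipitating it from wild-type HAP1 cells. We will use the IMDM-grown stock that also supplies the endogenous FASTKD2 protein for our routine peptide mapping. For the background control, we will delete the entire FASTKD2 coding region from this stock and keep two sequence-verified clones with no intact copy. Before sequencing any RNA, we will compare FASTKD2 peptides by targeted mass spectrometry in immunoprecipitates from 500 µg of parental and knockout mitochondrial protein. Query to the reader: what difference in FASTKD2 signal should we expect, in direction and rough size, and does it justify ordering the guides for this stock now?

What we will actually measure is the intensity of chosen FASTKD2 peptides after a pull-down, so a difference needs protein in the parent, capture by the antibody and loss in the clones. The first is well supported, because this very stock supplies endogenous FASTKD2 for our peptide mapping. With 500 µg of mitochondrial protein and targeted detection, even moderate capture should put us comfortably above background.

Could the knockouts still give a signal? With a small frameshift we might worry about exon skipping or a downstream start, but removing the whole coding region leaves nothing to encode those peptides. HAP1 cultures often become diploid, yet verifying that no intact copy remains covers that. Protein made before editing will be diluted away during clonal expansion. The antibody may bring down other proteins, but they should not match FASTKD2 peptides in both retention time and fragment pattern, leaving only trace interference or carryover.

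We should also ask whether we can grow the clones, since losing FASTKD2 can impair mitochondrial translation and respiration. IMDM supplies plenty of glucose as well as pyruvate, so the cells can lean on glycolysis. Slower growth is plausible, but there is little reason to expect it to prevent recovery. Any change in mitochondrial yield is largely handled by loading equal mitochondrial protein, and having two clones guards against an odd one.

As for size, we are comparing presence with absence. The measured ratio will therefore depend on how far the parental signal sits above the assay floor, and will really be a lower bound.

We should expect a clear parental FASTKD2 signal and essentially none in either knockout, a drop of at least tenfold and plausibly a hundredfold or more. We can be very sure of the direction, though less so of the exact ratio. Let's order the guides for this stock now.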